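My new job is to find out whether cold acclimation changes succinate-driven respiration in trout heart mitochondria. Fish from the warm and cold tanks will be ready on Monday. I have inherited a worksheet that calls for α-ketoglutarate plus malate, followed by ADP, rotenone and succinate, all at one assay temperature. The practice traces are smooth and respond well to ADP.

I need to change the worksheet's first addition. Rotenone will block complex I, but the earlier substrates can still act through aspartate aminotransferase. There, α-ketoglutarate promotes formation of oxaloacetate, a strong brake on succinate dehydrogenase, while glutamate consumes it. Both tanks could give smooth, matching traces simply because both sets of mitochondria are inhibited.

My main runs will therefore open with 10 mM glutamate and 2 mM malate. Next come 2 mM ADP and 10 mM pyruvate, about 1.5 µM rotenone, 10 mM succinate and finally atractyloside. I will titrate those doses for trout and compare absolute succinate plateaus.

The loss can approach half or more in mouse brain, but the mechanism is inferred and I cannot assume that fish heart behaves alike. I will split each preparation between the two mixtures and compute 1 − (α-ketoglutarate-run succinate rate / glutamate-run succinate rate). Acclimation could alter that fraction, so a single correction factor will not do.

Whether or not a difference appears, I will verify the answer with glutamate runs that receive succinate ahead of rotenone.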